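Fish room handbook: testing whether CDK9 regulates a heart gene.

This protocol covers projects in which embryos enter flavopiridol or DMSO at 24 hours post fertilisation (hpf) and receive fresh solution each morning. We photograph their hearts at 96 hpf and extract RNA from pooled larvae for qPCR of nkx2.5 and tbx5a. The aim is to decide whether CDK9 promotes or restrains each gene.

1. Freeze treated and DMSO siblings for both RNA and protein at 27, 48, 72 and 96 hpf. Never skip the first collection, because inhibition can fade by the last despite daily dosing, and expression can reverse.
2. Blot for polymerase II phospho-Ser2, total polymerase II, Cdk9 and tubulin. Total polymerase distinguishes lost phosphorylation from lost protein. Photographs cannot replace blots, since heart defects can outlast inhibition.
3. Normalise phospho-Ser2 to total polymerase, then divide treated by same-age control. A return towards one suggests adaptation. Increased Cdk9 is only a supporting clue.
4. Assign direction from the earliest qPCR with a phosphorylation ratio well under one. A drop suggests that CDK9 promotes expression. Flag later reversals even when phosphorylation remains low, as mRNA can recover independently.
5. Test the answer genetically, because flavopiridol inhibits other kinases. Measure the remaining Cdk9, since a large mRNA reduction can leave most of the protein.
6. Recheck the timing whenever conditions change. Evidence for recovery is limited and comes from whole larvae, so the heart may differ.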